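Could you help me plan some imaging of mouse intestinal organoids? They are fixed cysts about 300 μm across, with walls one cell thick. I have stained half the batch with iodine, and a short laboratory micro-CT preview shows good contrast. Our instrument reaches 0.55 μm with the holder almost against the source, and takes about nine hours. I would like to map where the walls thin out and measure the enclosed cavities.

The most useful change to your setup is a reflective Mylar jacket around the sample. Nine hours beside the source exposes these cysts to radiant heat, which can soften their outlines and make the walls sag. A firm holder and a settling period leave that heat input untouched, and software cannot realign a wall that has changed shape.

1. Take confocal stacks of the unstained cysts before adding iodine. Preparation for CT can shrink tissue and collapse cavities, possibly through osmotic effects, so expect CT volumes to run low.

2. After staining, transfer each cyst into just-melted cocoa butter in a plastic straw roughly 4 mm across. Once solid, the butter holds it gently and keeps it moist.

3. Cover the straw at the level of the cyst with a few close-fitting layers of reflective Mylar. This reflects radiant heat and absorbs few X-rays. Tape it outside the imaged region, and turn the stage through a complete revolution to confirm clearance.

4. Allow the mount to equilibrate, then take two projections at one angle several minutes apart. If the cyst is still moving, add film or back away from the source.

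5. Acquire at your planned 0.55 μm, stitching overlapping fields if necessary.

6. Segment by intensity first. You might expect a crystalline fat to look grainy, but cocoa butter appears uniform at this scale. Deal with bubbles or texture only if you see them. Strongly phase-sensitive imaging may behave differently.

7. Inspect the walls for sharpness and continuity, verify the layer in histological sections, and compare cavity shapes with the confocal stacks. A crisp image can still show a shrunken cyst.

Neither the size of the shielding benefit nor the ideal layer count is well established. Check with a surplus organoid, running the jacketed scan before the bare one because heat damage may last.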